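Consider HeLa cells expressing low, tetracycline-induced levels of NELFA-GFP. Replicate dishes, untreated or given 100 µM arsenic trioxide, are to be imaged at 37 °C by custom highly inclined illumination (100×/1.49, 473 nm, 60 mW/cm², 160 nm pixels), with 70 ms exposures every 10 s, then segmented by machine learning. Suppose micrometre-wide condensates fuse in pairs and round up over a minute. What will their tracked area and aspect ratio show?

Besides exciting GFP, the blue light can bleach it and stress the cells, which could shrink segmented outlines. However, each exposure delivers only about 4 mJ/cm², or roughly 25 mJ/cm² over a minute, far too little for appreciable bleaching. Tetracycline can act as a photosensitiser, but absorbs poorly at 473 nm and is present only at an inducing dose.

Arsenic trioxide supplies the stress, but it also binds thiols and eventually kills cells at 100 µM. That could stiffen condensates or distort nuclei during long recordings. GFP can likewise add weak self-association, although low expression limits this. To change the expected geometry, either would have to arrest coalescence, and the observed rounding shows that these condensates remain fluid enough.

The optics and segmentation add blur. A micrometre spans about six pixels, against a resolution of roughly 0.2 to 0.3 µm, so the thin neck will be poorly defined and areas somewhat inflated. A doublet twice as long as it is wide remains easily distinguishable from a circle, and six frames over a minute will capture the transition.

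The tracks should therefore show ordinary droplet coalescence. When two similar condensates become one segmented object, its area will jump to about twice that of either parent and its aspect ratio to about 2. The aspect ratio will then decay roughly exponentially towards 1 over the minute. If volume is conserved and the bodies are roughly spherical, the area will settle near 1.6 times that of one parent, or about 80% of their summed area. Unequal pairs will show smaller changes.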